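Anyone folding DNA into tiny shapes would assume that days of slow cooling are safer than hours. Yet folding can finish quickly, and further warmth mostly adds aggregates, probably because completed shapes cling together. Notice the general pattern: an effort meant to guarantee success can go far enough to reduce it.

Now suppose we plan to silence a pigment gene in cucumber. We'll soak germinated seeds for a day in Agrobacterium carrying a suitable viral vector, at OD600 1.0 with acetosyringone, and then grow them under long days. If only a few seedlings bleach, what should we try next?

You'll want to force more bacteria in. But our dense suspension may already resemble that overlong anneal, with silenced seedlings as the lost product. Escalating could lose more, and persuade us that cucumber won't respond. We are matching a pattern, mind you, and the dial to turn here is density.

In soaked bottle gourd seeds, silencing peaks near 0.4 and falls about fourfold at the leaf infiltration density of 1.0. The cause is unproven, and cucumber needs its own test. So before adding vacuum, wounding or surfactant, dilute. Compare 0.2, 0.4, 0.6, 0.8 and 1.0 in replicate one-day soaks, with matching empty-vector controls. If we were overdosing, a lower density should give more usable silenced seedlings per seed, and we keep the best one.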